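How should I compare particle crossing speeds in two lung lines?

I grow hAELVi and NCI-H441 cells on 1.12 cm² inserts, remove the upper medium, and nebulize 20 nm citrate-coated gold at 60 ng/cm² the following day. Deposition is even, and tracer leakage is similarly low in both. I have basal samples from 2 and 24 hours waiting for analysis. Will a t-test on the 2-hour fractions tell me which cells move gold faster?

It will tell you whether the cultures differ, but the cells may not be responsible. Overnight, each line builds its own surface liquid, and one layer can be several times deeper. Your equal doses would then give unequal concentrations and travel distances, potentially delaying one culture.

Set up about ten extra inserts per line. When you would normally expose them, recover their liquid with a micropipette, without rinsing. Multiply microlitres by 10 and divide by 1.12 to get depth in µm. Pipetting fails below roughly 10 µm, so report an upper bound there or image confocally. Add the depth your nebulizer deposits. At your dose, 600 divided by that total gives the starting concentration in µg/mL.

On the repeat run, wash the undersides and change plates straight after exposure. At both times, keep two apical rinses separate from the cells and basal medium, and compare total gold with deposition in empty wells.

Does the deeper culture keep gold in its rinses longer, then catch up? If so, suspect a liquid delay. Evidence for causation is thin, so match the depths, recheck leakage and see whether the gap closes.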